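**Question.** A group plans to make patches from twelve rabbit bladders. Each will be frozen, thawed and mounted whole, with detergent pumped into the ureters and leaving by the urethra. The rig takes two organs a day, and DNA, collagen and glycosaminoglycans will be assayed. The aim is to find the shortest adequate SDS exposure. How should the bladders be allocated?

**Model answer.** Any allocation will inherit the flow path, in which a distensible vessel is supplied continuously but has a restricted outlet. Such vessels tend to fill. Their walls probably suffer from the stretch, and sluggish turnover may allow extracted material to redeposit.

In rats, urethral outflow leaves more DNA and much less matrix than drainage through a cut apex. For the larger rabbit bladder this is only a suspicion. If it holds, however, spending all twelve organs on a time course would favour a needlessly long exposure, and suggest that clean scaffolds can only be had by sacrificing matrix.

The first six should therefore settle drainage. Remove the apex from three so that fluid runs straight out, widening the cut if it pools, and leave three whole. Run one of each daily with identical solutions, times and flow, since the rat setting of 3 ml/min cannot be assumed to transfer. Record swelling, and compare the planned assays, nuclear staining and wall thickness with native tissue. If filling is harmful, the opened organs should be cleaner and better preserved, and the remaining six should go to the SDS series with their apices removed.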